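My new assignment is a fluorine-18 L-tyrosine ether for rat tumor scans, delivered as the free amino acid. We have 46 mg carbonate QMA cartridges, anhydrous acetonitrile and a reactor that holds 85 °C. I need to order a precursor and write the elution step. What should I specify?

I am counting on one group reacting while its neighbors sit still. Supposed bystanders often join in and create extra species, much as an azide dye can bond to a reactive protein cysteine without its usual partners. My bystander is the alpha proton, which cartridge-derived base can probably remove. I would get less L tracer than I thought, with D making up the difference.

Tosylate elution barely rescues an N-Boc methyl ester, and the sparse evidence favors fixing the precursor. I will order the N-trityl tert-butyl ester, which can hold over 99% ee even with hydroxide. For tosylate elution, I will prerinse with only 2 mL of water, because bicarbonate leaves the eluate more basic. Finally, I will measure ee before and after labeling by chiral HPLC.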